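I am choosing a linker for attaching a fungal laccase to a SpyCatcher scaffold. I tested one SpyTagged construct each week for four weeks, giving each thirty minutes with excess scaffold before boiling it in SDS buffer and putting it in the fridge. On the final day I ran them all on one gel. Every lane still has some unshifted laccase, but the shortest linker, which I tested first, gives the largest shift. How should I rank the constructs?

Running saved samples side by side seems fair, but SpyCatcher may keep coupling after boiling in SDS, and your winner waited longest. Treat these values as upper bounds and do not rank them yet. Repeat the reactions so that all four finish together, with a gel ready. Add SDS buffer, heat at 95 °C for five minutes, and run immediately. Rank by 1 − U/U0, the fractional loss of unshifted laccase against each construct's equally loaded unreacted control. Evidence for the storage effect is limited, so compare fresh and stored aliquots before saving samples again.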